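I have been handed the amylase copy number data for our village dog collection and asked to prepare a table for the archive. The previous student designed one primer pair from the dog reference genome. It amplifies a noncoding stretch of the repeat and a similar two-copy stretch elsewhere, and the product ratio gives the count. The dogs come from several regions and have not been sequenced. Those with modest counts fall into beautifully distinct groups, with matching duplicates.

Every count rests on the same two primer sites, and nobody has examined them in these dogs. A variant there could hide an entire repeat copy, leaving a dog reproducibly in the next group down. Distinct groups therefore cannot assure me of accuracy.

I will archive the observed integers as copies detected by this assay, writing "5 detected, 6 not excluded", for example. I do not know how common such variants are here. To find out, I will run about three assays with non-overlapping primers and different references, confirming counts where they agree.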